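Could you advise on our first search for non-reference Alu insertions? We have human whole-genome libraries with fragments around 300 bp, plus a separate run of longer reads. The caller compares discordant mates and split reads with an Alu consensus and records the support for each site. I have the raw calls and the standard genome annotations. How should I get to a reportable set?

Build two separate exclusion tracks. The first covers 7SLRNA annotations plus 200 bp on both sides and applies to every call. Alu originated from 7SL, so these loci fool the caller while escaping an Alu track.

The second covers reference Alus plus one fragment length each way, upwards of 300 bp for you, since stray pairs outreach a token margin. Use it only on sites supported by pairs alone. Long, uniquely anchored split reads pinpoint junctions and don't need it. The sizes aren't optimized, so spot-check calls near the edges by PCR.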